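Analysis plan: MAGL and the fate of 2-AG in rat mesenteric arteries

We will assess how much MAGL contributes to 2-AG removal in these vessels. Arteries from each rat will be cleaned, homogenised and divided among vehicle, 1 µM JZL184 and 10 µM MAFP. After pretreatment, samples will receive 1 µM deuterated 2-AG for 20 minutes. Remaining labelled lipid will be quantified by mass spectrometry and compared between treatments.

The arteries are homogenised, and the endpoint is remaining substrate. Micromolar JZL184 and MAFP are a concern in intact, contracted vessels, where their own relaxant effect can pass for an enhanced response to 2-AG. This assay has no tone to lose, so we will use the conventional concentrations as planned.

For each sample, we will sum labelled 2-AG and 1-AG so that isomerisation is not counted as hydrolysis. Percentage remaining will be 100 × (sum at 20 minutes)/(sum in a matched sample quenched at time zero). Protein content, solvent and pretreatment time will be equal across treatments, and buffer-only samples will show any loss unrelated to tissue.

The rat will be the experimental unit. We will average technical replicates and report each inhibitor's paired difference from vehicle with a 95% confidence interval.

Little substrate should remain with vehicle. Preservation by JZL184 will be read as evidence that MAGL contributes to its removal. Any further preservation by MAFP may involve other hydrolases and will not be assigned to MAGL alone.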